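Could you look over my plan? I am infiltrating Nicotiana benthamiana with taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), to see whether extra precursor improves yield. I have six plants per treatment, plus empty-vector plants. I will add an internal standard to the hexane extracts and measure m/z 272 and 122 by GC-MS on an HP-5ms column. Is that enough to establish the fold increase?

Add one more group: tHMGR without the synthase. In this plant, tHMGR raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Your method could report a severalfold gain with no extra taxadiene. Because the treatment creates that signal, replicates, the internal standard and empty vector would all look reassuring.

1. Acquire full scans, m/z 30–300, for all four groups.
2. Overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the native compound.
3. Compare spectra across the peak, especially its front, with a taxadiene reference and the tHMGR-only extract.
4. If both compounds appear, mix synthase-only and tHMGR-only extracts, and adjust the oven program or column until they separate.
5. Integrate taxadiene alone. Accept a gain only if that peak grows, matches the full reference spectrum and is absent without the synthase.

If the peaks stay merged, report the effect as undetermined. Subtracting the tHMGR-only area would assume that the synthase leaves the native compound unchanged.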